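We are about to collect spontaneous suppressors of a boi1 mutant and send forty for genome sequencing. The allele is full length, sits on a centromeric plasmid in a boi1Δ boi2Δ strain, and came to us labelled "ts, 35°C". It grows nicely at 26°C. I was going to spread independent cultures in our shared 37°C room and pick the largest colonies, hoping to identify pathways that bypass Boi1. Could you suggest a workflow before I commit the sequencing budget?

People usually add a couple of degrees to make a selection tighter, but here that may remove the selection altogether. Alleles like yours can be unable to grow at 35°C and yet grow well at 37°C. Increased PI(4,5)P2 compensating for the damaged PH domain is the suspected explanation. You could end up sequencing forty colonies that carry no suppressor.

First, plate dilutions of the mutant and its parent at 26°C, 33°C, 35°C and 37°C for two days. Recovery is established in only one background, so see what yours does. If 35°C blocks growth, select there, in an incubator whose shelf temperature you have measured. Leave the allele on its plasmid, since attempts to obtain these alleles by integration have failed.

Put dilutions of the unsuppressed mutant carrying empty vector beside every batch. If they grow, suspect upward drift and repeat the batch. A strain with high-copy CDC24 is a candidate positive control. Finally, purify each candidate and sequence only those that again outgrow the starting mutant at the verified temperature.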